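How far can I trust a number measured on something else? I've been reading that an assay for egg in cookies can recover about 80% of a large amount but under half of a trace, for unknown reasons. Correcting traces with the concentrated reference understates them.

Then there are the fluorescent indicators that report neuronal activity. A newer, faster one can give smaller peaks than its predecessor, partly because frames miss them and probably because less signal builds up. The old norms make healthy animals look impaired. The mechanisms needn't be related, but both expectations stay tied to where they were set.

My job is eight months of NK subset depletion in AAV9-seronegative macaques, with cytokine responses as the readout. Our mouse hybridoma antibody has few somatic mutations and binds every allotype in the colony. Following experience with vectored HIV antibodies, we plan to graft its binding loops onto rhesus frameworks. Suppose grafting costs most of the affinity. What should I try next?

Before repairing the graft, I should ask where the need for it came from. The HIV antibodies are my concentrated reference, or my old indicator. They are exceptionally mutated, which probably helps explain why anti-drug responses so often remove them. Expecting the same of ours probably exaggerates the danger, and I could spend months restoring affinity that I never had to lose.

I'll go back to the original mouse variable domains, which can deplete for around nine months without immunosuppressive drugs. The support is narrow, just one antibody in a few SIV-infected macaques, so this will be a pilot. I'll use rhesus IgG1 constant regions with the LS half-life substitutions, add three miR-142 target sites, and confirm binding. The dose will be 3 × 10^12 genome copies/kg of AAV9 over six intramuscular sites. Grafting comes back only if rising anti-drug antibodies coincide with vanishing serum antibody and returning cells.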